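Read hastily, a run of dead protein truncations would tell me that the deleted region is essential. But taking out the whole region can bring some activity back. The stump left by a partial cut possibly misfolds or inhibits the rest, even when the protein is present in normal amounts.

My reading on yeast display has a similar twist. A receptor's outer portion can reach the cell surface poorly if it includes a short hydrophobic stretch from beside the membrane, which probably makes it clump. Dropping that stretch helps. In both cases, something retained conceals what the remainder can do.

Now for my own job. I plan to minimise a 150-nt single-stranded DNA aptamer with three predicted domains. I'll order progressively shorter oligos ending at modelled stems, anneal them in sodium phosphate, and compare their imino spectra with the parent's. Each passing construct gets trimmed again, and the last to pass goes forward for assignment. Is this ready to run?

My stopping rule assumes that nothing useful lies beyond a failure. Yet a wrongly placed cut could leave half a stem, my version of the stump or sticky stretch, free to pair with the core. I would then settle on an oversized aptamer.

In RNA, native folding can reappear at shorter lengths, and can turn on one or two end nucleotides that models and probing overlook. For DNA that's only my suspicion, but I can test it. I'll order a ladder in 10-nt steps from both ends, plus lopsided versions shorter than any that fail. Recovery should show as native imino peaks returning and foreign ones disappearing. Wherever neighbours bracket a change, I'll walk one end base by base. The shortest oligo with all core peaks and no extras goes on to a NOESY comparison with the parent.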